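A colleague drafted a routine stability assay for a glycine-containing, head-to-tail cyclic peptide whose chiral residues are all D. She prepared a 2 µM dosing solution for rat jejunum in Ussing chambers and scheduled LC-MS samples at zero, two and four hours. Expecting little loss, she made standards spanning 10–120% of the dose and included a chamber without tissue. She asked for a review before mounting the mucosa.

Her design is sound, and she can run it as drafted.

The glycine deserves a brief look because it has no D form. When it sits unblocked at the end of a linear chain, intestinal peptidases can clip it off despite adjacent D-residues. Such a peptide may last only around twice as long as its L counterpart and yield a different main fragment.

This molecule is joined head to tail, so it offers no free terminus to clip. There is no reason to impose the twofold estimate, extend the standards down to 1%, or build the method around end-trimmed products. Expecting most of it to persist is reasonable.

She should calculate the percentage remaining as 100 times each concentration divided by the time-zero concentration, then compare it with the tissue-free chamber. Similar losses in both would suggest adsorption or another cause unrelated to tissue. Experience with D-peptides is not uniform across labs, so she should confirm recovery in the two- and four-hour samples before calling this one stable.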